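A fly geneticist would naturally assume that if she silences one gene and the synapse weakens, she has measured that gene's importance. But long-term silencing in motor neurons can lower partner proteins almost as much as targeting them would, possibly through linked regulation. Her one gene may be taking credit for several.

An immunologist assumes that irradiation just makes room for new marrow. In mice without the enzyme iNOS, it can also spoil lymphocyte recruitment to lymph nodes, perhaps by limiting vessel widening, and the low counts suggest weak proliferation. Both researchers have done a second experiment without noticing.

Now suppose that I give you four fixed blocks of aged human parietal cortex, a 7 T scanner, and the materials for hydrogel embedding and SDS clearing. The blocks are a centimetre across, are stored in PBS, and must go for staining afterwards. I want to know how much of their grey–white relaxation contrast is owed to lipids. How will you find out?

You will want to take something out and subtract. So ask what else changes, because subtraction can't tell intended effects from accidental ones. Your detergent stands where the silencing and the radiation stood, and your unnoticed experiment is swelling. A block may end up with three times its volume, and returning it to PBS leaves it enlarged. You have watered down everything that remains, and will probably give lipids too much credit.

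So don't treat vanishing contrast as your answer. Scan three times: in PBS at baseline, in PBS after clearing and washout, and, before staining, in 47.5% thiodiethanol, or TDE. That brings the block back to about its original size, and some contrast can come back too. Wait for steady rates, and measure grey and white volumes each time. TDE has relaxation effects of its own, so include a vial of medium, and show me the fraction lost under both conditions.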